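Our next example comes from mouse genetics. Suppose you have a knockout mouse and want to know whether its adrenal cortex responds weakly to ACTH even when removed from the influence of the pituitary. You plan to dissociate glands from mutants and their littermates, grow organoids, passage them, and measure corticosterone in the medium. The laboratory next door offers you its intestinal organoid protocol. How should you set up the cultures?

Your neighbours' protocol will call for Matrigel, and you should hesitate before committing every cell to it. Normal adult human adrenocortical cells grow adherently in Matrigel and are mostly lost at passaging, whereas in matrix-free suspension they form passageable, cortisol-secreting organoids. That comparison is untested in mice, so assume neither outcome. Divide your first preparation equally between Matrigel and matrix-free, low-adhesion wells, using the same medium. After the first passage, count viable cells positive for the cortical marker NR5A1, and grow both genotypes in whichever format yields more.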